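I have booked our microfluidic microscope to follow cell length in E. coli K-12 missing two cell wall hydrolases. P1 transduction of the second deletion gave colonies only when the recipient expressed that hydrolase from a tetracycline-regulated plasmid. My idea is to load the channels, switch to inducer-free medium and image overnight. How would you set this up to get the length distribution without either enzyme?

First see whether the finished strain can live plasmid-free, because failed transduction does not prove lethality. Uneven leakage could otherwise distort your length distribution. Passage without selection or inducer, pick drug-sensitive clones and confirm their genotype by PCR. Sequence the starting strain, the transductant and its cured descendants. For any stray mutation, test growth with that gene restored, and length with it alone disrupted. Image verified nulls and plasmid-free controls without antibiotic or inducer. Keep your medium switch in reserve in case healthy, suppressor-free cells cannot be recovered.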